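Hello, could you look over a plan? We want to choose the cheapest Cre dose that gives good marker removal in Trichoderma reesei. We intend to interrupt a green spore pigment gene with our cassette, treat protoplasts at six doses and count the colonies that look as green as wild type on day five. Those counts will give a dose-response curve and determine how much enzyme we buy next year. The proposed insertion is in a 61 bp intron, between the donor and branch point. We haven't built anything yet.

Redesign the reporter before titrating. The loxP left in that small intron could make true excisants pale and late despite untouched splice signals, so you would underestimate removal and might overbuy enzyme. Insert about 7 bp ahead of the start codon instead, deleting nothing and adding no new start codon. The cassette should still abolish colour, while excision can restore it almost fully. Published experience is limited and mixed, so grow PCR-verified excisants alongside wild type and the disrupted parent. Set your counting day and colour threshold from them, then run the doses.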